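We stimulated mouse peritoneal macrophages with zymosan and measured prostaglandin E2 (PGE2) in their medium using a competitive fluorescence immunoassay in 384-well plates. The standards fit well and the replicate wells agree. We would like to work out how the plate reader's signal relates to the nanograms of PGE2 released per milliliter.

Start with what produces the signal. Anything that displaces tracer from the antibody counts as PGE2, and activated macrophages also release PGD2, thromboxane and other cyclooxygenase products. Approximately,

reading = P + Σ(fᵢ × Cᵢ),

where P is true PGE2, Cᵢ is another lipid's concentration, and fᵢ is its cross-reactivity. Pure standards lack the second term, so their fit cannot reveal it. The reading therefore serves for relative prostaglandin output but may exceed P.

To isolate P, use liquid chromatography with tandem mass spectrometry (LC-MS/MS). Confirm with authentic standards that the column separates PGE2 from PGD2, since they share a mass transition.

Extraction recovers only a fraction r, so first add a known 2–3 ng of deuterated PGE2-d4 per mL, giving concentration D. Both forms suffer the same losses, so

peak area ratio ∝ rP/rD = P/D.

Convert this ratio to nanograms with a standard curve, then divide by the original sample volume.

Cross-reactivity remains a probable explanation for high readings, and laboratories' findings differ. Test your assay by measuring split samples both ways.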